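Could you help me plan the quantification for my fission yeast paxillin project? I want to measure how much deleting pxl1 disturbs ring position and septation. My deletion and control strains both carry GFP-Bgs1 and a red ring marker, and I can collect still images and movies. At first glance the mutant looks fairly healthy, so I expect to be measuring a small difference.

Most people would start by imaging more cells from those two strains. That would sharpen an estimate that is probably too small, because GFP-Bgs1 itself relieves some of the sliding and septation trouble in pxl1Δ. It reportedly helps an rng2 mutant too. I would proceed as follows.

1. Add a control and a deletion strain with untagged Bgs1, keeping the red marker. This pair supplies your main effect size.
2. Stain all four with Calcofluor White. Calculate percent offset as 100 × (L/2 − d)/L, where L is cell length and d is the septum's distance from the closer tip. Report the distribution and the fraction above 10%, and tally single and multiple septa separately.
3. Subtract the untagged mutant-minus-control difference from the tagged one, with a confidence interval across replicates. A negative value indicates rescue. Your fusion may differ from the single construct for which rescue is known.
4. Film the pair with untagged Bgs1 about every three minutes from spindle appearance to confirm sliding. Check the red marker against a marker-free mutant as well.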